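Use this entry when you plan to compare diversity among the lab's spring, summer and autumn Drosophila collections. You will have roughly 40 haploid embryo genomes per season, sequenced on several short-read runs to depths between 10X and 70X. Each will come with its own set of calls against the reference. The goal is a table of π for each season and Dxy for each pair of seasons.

1. Quality-mask each genome alone, so that one embryo's gaps do not erase another's data.
2. Divide each pair's differences by its shared called sites, including invariant sites, to obtain a per-base distance.
3. Graph within-season and reference distances against depth, with and without requiring calls in every embryo. You need both versions because that requirement flattens the trend while removing most variation.
4. Drop the requirement if per-site diversity falls or genomes approach the reference. Sites with gaps are disproportionately variable, and tolerating one missing call still loses variation.
5. Keep genomes above the depth where the unfiltered graph levels off, because shallow ones understate distance even when nearly complete.

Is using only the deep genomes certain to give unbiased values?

No. Unfiltered deep genomes avoid the strong pull toward the reference, but expect a modest slope to remain. These graphs also cannot reveal a bias that all the genomes share.

6. Replot the retained genomes to measure that slope.
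7. Average within seasons for π and between seasons for Dxy. Report a seasonal difference when it exceeds what the slope could account for.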